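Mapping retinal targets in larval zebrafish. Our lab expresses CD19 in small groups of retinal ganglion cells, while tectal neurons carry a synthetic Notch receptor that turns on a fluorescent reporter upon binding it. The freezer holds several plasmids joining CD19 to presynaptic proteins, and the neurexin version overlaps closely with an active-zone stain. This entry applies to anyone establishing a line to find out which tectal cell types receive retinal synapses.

1. Test every ligand on cells that cannot be partners. Restrict donors to one retinal input layer, and express the receptor in tectal neurons that include some whose processes meet passing donor axons but are independently known to receive no synapses from them. Staining cannot replace this. Neurexin fusions can look convincingly presynaptic and still label non-partners, probably through residual ligand on shafts.

2. Include synaptobrevin and syndecan fusions, since both can trace selectively in flies. Put the CD19 extracellular domain after synaptobrevin's transmembrane segment or at syndecan's amino terminus, so that it faces outward. Do not discard syndecan for appearing along axons, which does not preclude selectivity.

3. Give the receptor neuroligin's intracellular domain for postsynaptic targeting. Use a membrane-bound reporter and a restricted receptor driver, so that individual dendrites are readable.

4. Count labeled non-partners per tectum, and reject any ligand exceeding the background in fish lacking the ligand driver. Score broadly branching cells separately, because they may receive real input.

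5. Compare labeled partners with known cell counts. Stain for the tagged receptor before interpreting a gap, because a specific ligand can miss an entire group, possibly through low receptor expression.

6. Vary ligand dose, repeating step 4 each time. Extra ligand can reveal missed partners, but specificity at one dose does not guarantee it at another.

7. Run both ligands, if they pass, and report the fraction of hemispheres showing each partner. Their yields can differ, and syndecan can collect in cell bodies and label the donor population itself.

8. Call new partners candidates until electron microscopy or paired recordings confirm them.

The supporting evidence comes from overexpressed constructs in a few fly glomeruli, and other labs report mixed results. Check each new fish line yourself.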